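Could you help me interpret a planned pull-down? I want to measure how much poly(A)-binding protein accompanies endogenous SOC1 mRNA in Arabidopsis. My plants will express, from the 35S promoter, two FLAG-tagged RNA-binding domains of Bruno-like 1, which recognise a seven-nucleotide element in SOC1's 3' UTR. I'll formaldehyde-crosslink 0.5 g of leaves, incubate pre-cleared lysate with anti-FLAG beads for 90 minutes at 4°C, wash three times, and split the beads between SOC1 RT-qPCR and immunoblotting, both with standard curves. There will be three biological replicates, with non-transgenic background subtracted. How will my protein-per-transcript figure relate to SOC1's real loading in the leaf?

Your figure will probably overestimate SOC1's real loading by a large, unknown factor, because the protein and RNA measurements describe different populations of molecules.

The question is whether SOC1 could make up most of the mRNA on your beads. A given seven-nucleotide sequence occurs by chance roughly once per 16,000 bases. With about 27,000 genes and 3' UTRs of roughly 200 bases, you would expect a few hundred other transcripts to carry it in that region alone. Your overexpressed domains will bind many of them, and some will be far more abundant than SOC1, which encodes a transcription factor.

Those mRNAs all bring their own poly(A)-binding protein. The immunoblot counts all of it, whereas the qPCR counts only SOC1. If SOC1 were 1% of the captured mRNA and loading were similar across transcripts, your result would be about 100 times too high. Subtracting the non-transgenic background won't correct this, because the extra capture depends on the tagged protein. Standard curves and replicates won't correct it either.

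I would instead capture crosslinked SOC1 with biotinylated antisense oligonucleotides tiled along the transcript, using a line lacking SOC1 mRNA as the background control. Sequence the recovered RNA to check its purity, and expect to need much more than 0.5 g of tissue. Your present design can test whether the domains bind SOC1, but its protein signal belongs to the whole captured pool.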